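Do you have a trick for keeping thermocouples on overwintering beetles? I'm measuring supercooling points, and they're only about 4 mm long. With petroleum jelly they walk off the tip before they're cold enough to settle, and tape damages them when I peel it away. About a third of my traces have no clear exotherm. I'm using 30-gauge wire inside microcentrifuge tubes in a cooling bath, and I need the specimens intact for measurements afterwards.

Chill the beetles before mounting them, then hold them mechanically. Give them five to ten minutes in a dish on ice and work on a cold block with prechilled tubes. Slide each beetle into a cut-down pipette tip, bring the junction against its back, and secure it with a small plug of dry foam. The tip then goes inside your microcentrifuge tube. Tape the wire to the tube so that it cannot spring away. A trace of petroleum jelly still helps thermal contact, but skip it if you will measure mass or lipids afterwards.

The missing exotherms are most likely lost contact, although 30-gauge wire is also heavy for a beetle this size and conducts heat away. Switch to 36 or 40-gauge type T with a small bead if you can. Log at least once a second and cool at 0.5 to 1 °C per minute. Subtracting the trace from an empty reference tube makes small exotherms easier to see, and subtracting a neighbouring channel may rescue some old runs.

If traces stay flat with good contact, those beetles may not have frozen. Some overwintering insects supercool below −30 °C, so try a colder endpoint, and record any unfrozen animals as below your minimum, because dropping them would exclude the hardiest. To unload, pull the foam and ease each beetle out with a soft brush.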